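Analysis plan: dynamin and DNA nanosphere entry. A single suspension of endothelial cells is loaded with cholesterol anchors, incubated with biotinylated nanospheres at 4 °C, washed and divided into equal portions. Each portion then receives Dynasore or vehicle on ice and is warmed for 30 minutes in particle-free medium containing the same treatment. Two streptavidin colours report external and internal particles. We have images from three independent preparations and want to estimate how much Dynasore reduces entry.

We will compare internal signal directly between Dynasore and vehicle.

That comparison can mislead when cells receive an inhibitor before or during attachment. The drug may then reduce binding, even through synthetic anchors, so that fewer particles are available to enter. Here, attachment and washing were finished in one pool before any drug was added, and the medium supplies no new particles. Both arms start with the same surface load, so no adjustment for unequal attachment is needed.

For each preparation, we will subtract background, average the internal signal per cell, and calculate:

Percentage inhibition = 100 × (1 − Dynasore internal / vehicle internal).

We will report all three values with their mean and standard deviation, treating the preparation as the unit of replication. External signal will be shown relative to its own vehicle control. It may be higher with Dynasore, because particles that fail to enter can remain outside.

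A consistent decrease in internal signal will be reported as reduced entry, compatible with a role for dynamin within the limits of the drug's specificity.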